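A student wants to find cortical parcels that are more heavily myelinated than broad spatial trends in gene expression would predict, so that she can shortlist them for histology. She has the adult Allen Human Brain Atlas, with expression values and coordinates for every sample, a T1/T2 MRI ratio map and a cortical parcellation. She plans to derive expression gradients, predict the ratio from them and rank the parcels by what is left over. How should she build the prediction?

**1. Which samples should define the gradients?**

She should use all structures, including subcortex, brainstem and cerebellum. In this atlas, partial least squares (PLS) gradients fitted on the whole brain explain cortical myelination better than those fitted on cortex alone. Gene weights depend on which samples are included, so trimming the data changes the gradients within cortex itself.

**2. Why does that matter for her shortlist?**

Her ranking is made of residuals. A cortex-only fit leaves more myelin variation unexplained, so a parcel could look exceptional merely because the gradients were weaker than they needed to be.

**3. How does she get from samples to a ranking?**

She fits three PLS components, with expression as the predictors and the three coordinates as the responses. She computes every sample's expression scores and only then selects cortex. Next she interpolates the scores onto the surface, averages scores and T1/T2 within the same parcels, and regresses T1/T2 on the three gradients together. The parcels with the largest positive residuals go forward to histology.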